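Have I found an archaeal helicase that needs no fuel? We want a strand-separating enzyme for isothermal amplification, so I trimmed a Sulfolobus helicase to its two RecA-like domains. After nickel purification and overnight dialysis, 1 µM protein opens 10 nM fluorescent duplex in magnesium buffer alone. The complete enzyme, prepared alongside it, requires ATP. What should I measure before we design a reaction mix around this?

First find out whether the fragment brought its own fuel. A trimmed core may hold nucleotide through overnight dialysis even when its parent does not, so the parallel preparation cannot settle this. At your concentrations, one nucleotide per subunit would be a hundred per duplex.

Read both proteins at 260 and 280 nm, blanking with their dialysis buffer. Clean protein has an A260/A280 near 0.6, while a value approaching 1 suggests nucleotide or nucleic acid. Save some fragment and dialyze the remainder against fresh buffer until the ratio settles near 0.6. If it will not fall, test for nucleic acid. Confirm by SDS-PAGE that the protein is intact.

The decisive experiment compares saved and redialyzed material at equal concentrations, each with and without ATP. If the redialyzed enzyme now works only with ATP, carryover is the likely explanation. If it fails both ways, suspect damage. If it still needs no ATP, investigate nucleases and passive melting.

Evidence for such retention is indirect and covers very few proteins, so let this test decide for yours.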